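Whatever slows a reagent's entry can make its target seem scarce or unresponsive. Coarse cellulose, digested with acid to measure its sugars, can yield too little glucose after a soak that suits finer powders. The acid probably needs longer to penetrate the compact particles.

Similarly, an oily inhibitor must travel through a membrane to reach certain transport proteins. It can appear weak in artificial lipids yet strong in a more natural blend, possibly because it enters the artificial layer poorly.

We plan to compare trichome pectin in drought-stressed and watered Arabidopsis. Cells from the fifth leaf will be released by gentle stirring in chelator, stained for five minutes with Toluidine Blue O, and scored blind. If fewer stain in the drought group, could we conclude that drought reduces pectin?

The cases line up as follows.

- The dye corresponds to the acid or inhibitor.
- Pectin corresponds to the cellulose or protein.
- The intact wall probably acts like the packing or lipid layer.

Both counts would run low, and the gap could reflect permeability or fragility alone.

Stirred trichomes need about an hour in this dye, since the five-minute timing suits vortexed ones. Stain both groups in 0.01% dye in the dark, sampling at 5, 30, 60 and 120 minutes, and compare them once both counts have levelled off. If the drought group remains pale and also stains weakly with Ruthenium Red, confirm the loss chemically.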